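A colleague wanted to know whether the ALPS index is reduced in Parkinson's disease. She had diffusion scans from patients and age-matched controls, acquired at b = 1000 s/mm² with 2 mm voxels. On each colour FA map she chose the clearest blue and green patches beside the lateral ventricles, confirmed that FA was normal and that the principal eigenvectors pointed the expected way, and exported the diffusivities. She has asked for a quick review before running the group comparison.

The placement needs repeating on a map that reveals crossing fibres. Colour and the principal eigenvector report only the dominant direction, and FA hardly separates clean voxels from mixed ones. A minority of left–right fibres could therefore pass all her checks while raising Dxx, which supplies the whole numerator. Inflation of around a tenth is plausible and would rival the effect she is seeking. Degeneration may also reduce the crossings, so she cannot count on the error cancelling between groups.

She should proceed as follows.

1. From the existing tensors, divide the middle eigenvalue by the smallest to obtain λ2/λ3.
2. Make a copy of each colour FA map with every voxel above 1.8 set to black. This cutoff is empirical, so she should verify on a few pilot scans that known crossings go dark and coherent tracts survive, then hold it constant.
3. With diagnoses and other participant details hidden, view both maps and select the slice through the ventricle bodies where the blue projection and green association bands are most distinct.
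4. On the darkened copy, draw a 2 × 2 voxel ROI in both bands of both hemispheres. Relocate any that includes a black voxel or lesion.
5. Calculate ALPS = (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).
6. Report this alongside the index from independent, blinded placement on the ordinary map.

The adjusted values should be lower and will usually scatter less. If the patient–control gap narrows, fibre architecture may explain part of it.

Her write-up should acknowledge that sparse crossings and those shallower than about 50° escape the mask. The ratio also resembles ALPS itself, so some reduction is built in and real perivascular signal may be lost. Support for the adjustment is still thin, and neither index is a validated measure of glymphatic function.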